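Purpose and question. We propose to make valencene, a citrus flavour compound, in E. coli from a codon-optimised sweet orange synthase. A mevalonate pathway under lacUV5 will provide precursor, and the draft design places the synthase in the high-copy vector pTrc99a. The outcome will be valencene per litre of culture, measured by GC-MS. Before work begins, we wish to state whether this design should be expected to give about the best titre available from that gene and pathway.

Expected result. We will not assume so. On a lacUV5-driven pathway, pTrc99a forfeits about two-thirds of the titre that a T7 package provides with the Streptomyces pentalenene and epi-isozizaene synthases, despite its high copy number. Chamomile α-isocomene synthase loses little by staying in trc. Plant origin does not tell us which pattern valencene synthase will follow, so we treat a substantial shortfall as a risk and will measure it directly.

Strains. The lead strain will carry the synthase under T7 in pBbE7a (ColE1, high copy). The draft pTrc99a construct will be the control. Both will use DH1(DE3), which provides T7 RNA polymerase, and the same lacUV5 pathway on a medium-copy p15A plasmid.

Cultures. Independent colonies of each will be grown side by side at 37°C in EZ rich medium with glucose at 10 g/L. They will receive 0.5 mM IPTG at an OD600 of approximately 0.6 and then spend 72 hours at 30°C under 20% decane.

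Primary analysis. We will quantify valencene against a standard curve, convert to mg per litre of culture, and report mean T7 titre divided by mean trc titre, with a confidence interval. A ratio near three would resemble the Streptomyces enzymes, and a ratio near one the chamomile enzyme. Any gain will be attributed to the complete package, since more than the promoter differs.

Secondary analysis. Insufficient synthase is the probable reason when trc lags, but upstream enzymes can also increase with T7. If there is a gain, we will match backbone and ribosome-binding site and measure soluble synthase and pathway enzymes. Higher synthase and titre with steady pathway enzymes will point to a synthase limit, whereas a rise in all three will leave precursor supply as an alternative.

Decision rule. We will adopt the T7 package if it exceeds the control by more than replicate variation, and otherwise retain pTrc99a.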